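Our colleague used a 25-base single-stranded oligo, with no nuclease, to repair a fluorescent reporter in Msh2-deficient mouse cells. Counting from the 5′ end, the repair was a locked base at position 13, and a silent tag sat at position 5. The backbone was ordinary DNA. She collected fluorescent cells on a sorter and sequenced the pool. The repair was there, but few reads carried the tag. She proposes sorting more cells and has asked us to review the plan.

Sorting more cells will leave the tagged fraction unchanged. After annealing, an endonuclease apparently removes the oligo's first six to eight nucleotides, tag included. She should reorder it with phosphorothioates at linkages 5–6, 6–7 and 7–8, immediately 3′ of the tag, leaving the others ordinary. Expect tagged cells to go from a small minority to most of the sorted pool. Placement matters: terminal protection does not help, and a block further inward rescues only partly. The evidence comes from one locus, so she should sequence pools made with both oligos.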